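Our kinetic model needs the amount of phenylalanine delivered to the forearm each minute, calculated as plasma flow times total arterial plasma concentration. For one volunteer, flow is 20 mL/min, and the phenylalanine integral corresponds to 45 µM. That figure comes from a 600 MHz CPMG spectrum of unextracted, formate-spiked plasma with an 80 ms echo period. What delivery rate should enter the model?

A molecule hopping rapidly on and off protein relaxes at the population-weighted average of its free and bound rates. Binding therefore raises its transverse rate R₂, with two consequences. Less signal survives CPMG, so simply multiplying 45 µM by flow understates delivery. The line also widens, since its natural half-height width is R₂/π. Width thus reports the loss.

Observed width combines the free width, shimming and binding. A matched protein-free standard supplies the first, and nonbinding formate reveals any change in the second. The binding contribution, in Hz, is therefore:

`b = Phe width(plasma) − Phe width(standard) − [formate width(plasma) − formate width(standard)]`

The ratio of total to visible concentration must start at one and rise with b. Its slope comes from calibration rather than theory, and at these settings:

`Total/Visible ≈ 1 + 0.567b`

If b is 0.60 Hz, the total is about 60 µM, and delivery is 1.2 µmol/min instead of 0.9. Repeat this for each volunteer, and test the slope on certified reference plasma, since it derives from one spectrometer.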